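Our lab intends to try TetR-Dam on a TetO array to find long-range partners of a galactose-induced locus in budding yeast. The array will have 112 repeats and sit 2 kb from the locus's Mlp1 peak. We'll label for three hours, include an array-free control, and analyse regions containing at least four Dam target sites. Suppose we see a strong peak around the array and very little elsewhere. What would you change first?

A shortage of Dam sites will hide many partners wherever the array sits, since only about a third of yeast nucleosome-depleted regions contain one, but placement may also cost you contacts among the regions you can score.

I'd focus on the writer being mounted right beside a spot where its support is clamped. Motion is probably suppressed near a clamp, so a writer there can mark adjacent material heavily while seldom brushing against anything remote.

With Dam as the writer and the pore attachment as the clamp, you could get just the pattern you describe, and wrongly abandon either the enzyme or the idea that the locus has distant partners. With LacI-M.CviPI on 256 LacO repeats, a viewpoint within about 3 kb of an Mlp1 site finds several-fold to over tenfold fewer long-range contacts than one 6–9 kb out, despite steady local signal. Your enzyme and array length differ, so take this as a lead to test.

My first change would be to shift the same TetO array to about 7–9 kb from the peak, keeping at least that far from other Mlp1 peaks. Run the old and new strains together with identical labelling time, depth and control. If position is responsible, contacts beyond 30 kb and on other chromosomes should increase while the local peak stays similar. Hold off calling the locus poorly connected until you have made that comparison.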